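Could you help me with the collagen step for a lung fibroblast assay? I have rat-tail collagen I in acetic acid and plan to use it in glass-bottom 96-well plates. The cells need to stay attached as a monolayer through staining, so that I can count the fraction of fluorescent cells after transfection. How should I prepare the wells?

Counts like yours come from cells that attach to the well bottom, stay there through the washes and lie in one focal plane. Collagen contributes by giving them an adhesive surface, and a thin adsorbed layer does that job.

Fiber size becomes a concern when a gel must imitate the thick bundles of a tissue such as lung. Ordinary gelation of dilute collagen gives a fine mesh, and crowding with 8 kDa polyethylene glycol is then the first thing to try. Although your cells come from lung, you only need an attached monolayer, so standard coating is appropriate.

Dilute the collagen to about 50 µg/mL in sterile 20 mM acetic acid, or as your supplier directs. Add enough to cover each well bottom, around 50 µL, and leave it for an hour at room temperature. Aspirate and rinse with sterile PBS to remove the acid. Treat every well alike so that attachment is comparable across the plate, then seed your fibroblasts as usual.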